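Position 289 caught my eye today. Restoring a sugar there fills a gap in HIV's coat, supposedly identifying antibodies against the gap by blocking them. But the mutation blocks antibodies against an adjacent site too, so the gap gets too much credit.

Then I read about prolines meant to hold a herpes protein in its starting shape by preventing its final one. They trap an intermediate instead, probably because both end states need a straight helix. In each case, a supposedly precise change has a second casualty.

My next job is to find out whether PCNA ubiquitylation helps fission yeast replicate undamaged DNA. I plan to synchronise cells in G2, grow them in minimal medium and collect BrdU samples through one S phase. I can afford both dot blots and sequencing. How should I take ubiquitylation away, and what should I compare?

My reflex is pcn1-K164R, but that alters the very machine whose performance I'm measuring, and structure that serves one purpose often serves another. The second casualty, my adjacent site or starting shape, would be normal clamp function. I'd mistake its loss for a large requirement for ubiquitin.

K164R can indeed slow bulk replication and reduce bound Polε, unlike deletion of the ligase Rad18, so it's probably a weakened PCNA. Not every lab agrees, so I'll compare wild type, both singles and the double, accepting only shared defects that don't add up.

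My main strain will be rad18Δ. Since dot blots may miss its defect, I'll compare sequencing profiles at 25%, 50% and 75% of total replication, expecting late regions to lag. I'll corroborate with PCNA loading and single-stranded gaps.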